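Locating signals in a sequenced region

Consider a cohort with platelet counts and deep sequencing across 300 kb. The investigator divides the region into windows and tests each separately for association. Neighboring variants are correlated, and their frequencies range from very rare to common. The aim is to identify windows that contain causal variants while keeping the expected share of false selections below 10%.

Knockoffs supply synthetic controls for this task, but their generator must be validated with the chosen score. Under marginal testing, even 50-state hidden Markov model knockoffs can admit excess false discoveries among rare and common variants alike. Prefer sequential regression, which predicts each variant from neighbors outside its tightly linked cluster and their existing knockoffs, then adds permuted residuals. To verify calibration, plant causal effects in hundreds of simulated traits and average the pipeline's false selection fraction, assigning zero when nothing is selected. Permuted traits cannot substitute, since they contain no signal to leak.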